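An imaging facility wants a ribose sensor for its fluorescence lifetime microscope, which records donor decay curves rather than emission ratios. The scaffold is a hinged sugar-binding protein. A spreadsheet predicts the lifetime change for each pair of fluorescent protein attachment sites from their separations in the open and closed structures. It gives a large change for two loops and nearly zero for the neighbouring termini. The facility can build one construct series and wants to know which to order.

Ordering the loop series from that spreadsheet could discard the better design, because the calculation assumes fixed orientation factors and unharmed closure.

Transfer adds a decay route, so 1/τ = 1/τD + kT, where τD is the donor-only lifetime. The transfer rate kT is proportional to κ²/r^6, with κ² describing orientation and r separation. Hence τ can change at constant r. Meanwhile, two bulky insertions may prevent the predicted loop movement, even at sites that accept dyes.

Order terminal fusions of the intact binder, crossing all native and circularly permuted donors and acceptors. Measure each with and without ribose, and calculate E = 1 − τ/τD against the matching donor-only control. Keep reversible shifts of either sign, expecting perhaps tenths of a nanosecond, and check that the emission peaks move oppositely. Vary each linker over three, five and seven residues, test competitors, and calibrate in place.

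The advantage of termini is thinly documented and its mechanism unproven. If nothing responds, try exposed loops away from the pocket.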